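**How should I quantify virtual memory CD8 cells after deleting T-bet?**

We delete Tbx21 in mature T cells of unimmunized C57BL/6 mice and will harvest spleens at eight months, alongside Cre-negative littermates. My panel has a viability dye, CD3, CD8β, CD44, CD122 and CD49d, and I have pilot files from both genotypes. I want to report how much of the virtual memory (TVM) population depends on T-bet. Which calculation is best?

**Best answer**

The natural first move is to compare CD44hi CD122hi CD49dlo frequencies between genotypes. That can badly understate your effect, because this gate also holds many Ly49+ CD8 regulatory T cells (Tregs). Unlike TVM, they do not appear to need T-bet, so they can remain while TVM disappear. They also peak around 10–12 months, while TVM keep accumulating, so their share depends on both age and genotype. Littermate controls will not cancel it.

Split the gate before counting:

1. Give anti-Ly49C/F/I/H, clone 14B11, its own channel. It mostly detects Ly49F on these cells. Adding Ly49A and Ly49G2 makes the exclusion stricter.
2. Select live singlet CD3+ CD8β+ lymphocytes, then CD44hi cells, then CD122hi CD49dlo cells.
3. Divide these into Ly49− TVM and Ly49+ cells, using naive CD8 cells as the negative reference and NK cells as the positive one.
4. Fix an aliquot and confirm that Helios is strongly enriched on the Ly49+ side. Foxp3 will not identify these Tregs.
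5. Measure f, the Ly49+ fraction of the gate, in every mouse. Calculate TVM frequency as gate frequency × (1 − f).
6. Report both subsets as frequencies and as cells per spleen.

If Tregs filled half the control gate and were unaffected, even losing every TVM would look like only a 50% reduction. Do not call the survivors T-bet-independent TVM until you have seen their Ly49 staining and checked whether CD122 intensity has shifted. Your pilot files describe only the mixture.

The Ly49+ fraction is Treg-enriched rather than pure, and the evidence comes from C57BL/6 spleens with deletion in mature T cells. Results from other labs are mixed, so check in your first cohort whether Ly49+ Helios+ numbers really hold up after deletion.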